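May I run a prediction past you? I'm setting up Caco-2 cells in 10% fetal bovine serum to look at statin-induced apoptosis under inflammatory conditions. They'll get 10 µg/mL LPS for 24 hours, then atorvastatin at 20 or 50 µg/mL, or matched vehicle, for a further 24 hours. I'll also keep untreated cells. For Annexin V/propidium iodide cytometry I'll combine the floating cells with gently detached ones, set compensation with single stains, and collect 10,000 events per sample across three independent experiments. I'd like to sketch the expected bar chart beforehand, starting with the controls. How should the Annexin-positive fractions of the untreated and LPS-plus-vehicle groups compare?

Let's draw the untreated bar first. Even healthy Caco-2 cultures shed some dying cells, and separating their tight junctions damages a few more. Since we keep the floaters, we might see roughly 5 to 15% Annexin-positive cells, counting both the PI-negative and PI-positive quadrants.

Now we ask whether LPS lifts the second bar. A dose of 10 µg/mL sounds high, and if it stays in during the vehicle step, the cells see it for 48 hours. However, Caco-2 cells express little TLR4 and MD-2 and respond weakly to LPS. Serum supplies LPS-binding protein and soluble CD14, but it also supports survival, and we have no immune cells adding TNF or interferon-γ. To change our sketch, LPS would need to kill something like an extra tenth of the population. Under these conditions, a few percentage points at most is more likely.

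The vehicle is the other difference between these bars. If we use DMSO, a 50 mg/mL stock gives 0.1% at the top dose, which Caco-2 cells tolerate well. Solvent would become a concern nearer 1%, so a reasonably concentrated stock settles that.

We should therefore draw the untreated and LPS-plus-vehicle bars low and about equal, with the latter perhaps slightly higher and the error bars overlapping. Any statin-induced apoptosis is then measured against LPS plus vehicle. Similar control bars would not tell us whether LPS had produced inflammation, so that claim needs its own readout, such as IL-8 in the supernatant.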